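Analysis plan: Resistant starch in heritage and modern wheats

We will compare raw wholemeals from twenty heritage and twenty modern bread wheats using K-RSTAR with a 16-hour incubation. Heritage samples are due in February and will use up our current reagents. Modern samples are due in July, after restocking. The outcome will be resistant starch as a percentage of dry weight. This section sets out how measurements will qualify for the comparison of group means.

Restocking falls between the two groups, so wheat type could be confounded with pancreatic α-amylase lot. Changing that lot alone can double wholemeal values while leaving kit controls and purified high-amylose bread wheat starch essentially unaltered. Acceptable controls will therefore not suffice for inclusion. We will reserve one documented lot for both groups and include a reference wholemeal throughout. Before any substitution, every kind of wholemeal and one kit control will be tested in triplicate with both lots. Unless all agree, we will reassay both groups together on one lot.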